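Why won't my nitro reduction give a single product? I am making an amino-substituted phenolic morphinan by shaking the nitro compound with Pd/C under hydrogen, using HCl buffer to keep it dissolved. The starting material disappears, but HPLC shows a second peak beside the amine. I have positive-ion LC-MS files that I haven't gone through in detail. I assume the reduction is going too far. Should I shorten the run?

First, search those files at your amine's [M+H]⁺ plus 33.96, the change for replacing hydrogen with chlorine. Although Pd/C and hydrogen often remove aryl chlorine, hydrogenating this kind of compound in HCl buffer can give a monochlorinated amine, probably substituted on the electron-rich phenol ring.

That product should normally elute separately from your amine and carry a coeluting isotope peak two units higher, at about one-third the intensity. Over-reduction, such as opening an ether bridge, would instead put the main ion just 2 Da above the target. Stay in positive mode, since a chloride adduct can mimic chlorination in negative mode.

If you find the chlorine pattern, repeat the hydrogenation with acetic acid in place of HCl, starting from the free base. Shortening the run would leave the chlorine source in the flask. Purify the existing batch before any coupling, because both amines can react.

The evidence for this side reaction is thin, and its extent and mechanism are unsettled, so let your own spectra decide the assignment.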